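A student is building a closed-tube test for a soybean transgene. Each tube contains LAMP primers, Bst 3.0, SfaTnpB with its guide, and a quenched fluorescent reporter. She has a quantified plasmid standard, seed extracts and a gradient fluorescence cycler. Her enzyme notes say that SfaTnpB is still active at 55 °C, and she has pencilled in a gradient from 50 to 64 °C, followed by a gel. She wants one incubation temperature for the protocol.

**1. Which temperatures should she test, and why?**

She should move the gradient down by about 10 °C, running the complete mix at 42, 44, 46, 48, 50, 52 and 54 °C. Each temperature needs about 1,000 target copies and a matched no-template control.

Her original range suits amplification. However, each activated nuclease cuts many reporters, so a little amplicon is enough, and preserving nuclease activity matters more than yield. The 55 °C figure is only a ceiling, because the complete assay can fail where the nuclease alone still works. Whether heat inactivation or excess amplicon causes that failure is unresolved.

**2. How should she judge the reactions and improve the mix?**

She should subtract the matched control's fluorescence from each sample's. Detection needs less amplicon than a gel can show, so a missing ladder disqualifies nothing. Gels and intercalating dyes would steer her too hot.

LAMP components can also suppress cleavage. To check, she gives the nuclease a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase and with both. If the additions inhibit, she titrates them down. A reasonable starting adjustment is to cut primers to a third and dilute polymerase and the other LAMP reagents by about 30%, keeping 250 nM nuclease, 750 nM guide and 250 nM reporter.

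**3. How does she make the final choice?**

She repeats the cooler temperatures with the adjusted mix and template dilutions down to a few copies per microlitre. The winner consistently detects the lowest input within a fixed time while controls stay negative. Signal strength breaks ties, and she extends the range if an edge wins.

She can expect about 48 °C for 40 minutes, although this guidance rests on one enzyme pair, primer sets may differ, and temperatures below 46 °C are exploratory. Since cooler reactions may misprime more, she finishes by checking seed extracts and closely related non-targets against qPCR.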